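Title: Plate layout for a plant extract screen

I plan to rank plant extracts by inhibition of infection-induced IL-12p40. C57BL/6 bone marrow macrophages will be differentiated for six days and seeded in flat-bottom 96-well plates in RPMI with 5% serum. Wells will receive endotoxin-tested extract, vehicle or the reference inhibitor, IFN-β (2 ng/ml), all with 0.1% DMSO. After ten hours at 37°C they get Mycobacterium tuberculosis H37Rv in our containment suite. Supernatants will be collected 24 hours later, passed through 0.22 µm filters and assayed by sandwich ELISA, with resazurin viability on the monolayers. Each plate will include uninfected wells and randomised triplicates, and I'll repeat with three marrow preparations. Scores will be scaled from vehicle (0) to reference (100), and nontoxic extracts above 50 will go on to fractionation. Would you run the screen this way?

Every score in this screen depends on the gap between vehicle and IFN-β, so both ends of the scale must behave predictably. Several possible disturbances are already handled. DMSO is matched, endotoxin testing addresses unintended stimulation, and randomisation limits position effects. Filters may retain some cytokine, but all supernatants contain the same serum and receive the same handling, so losses should be similar. Some extracts can reduce resazurin directly, although removing the supernatant before testing the monolayers lessens that concern.

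The reference is less secure because of its timing. IFN-β present around the time of M. tuberculosis infection can suppress IL-12p40, partly by increasing infection-induced IL-10. Here, macrophages encounter it ten hours before any bacterial stimulus. That is long enough to induce feedback regulators such as SOCS1 and USP18, which dampen further interferon signalling, even if the cytokine stays in the well. Pretreatment can also raise transcription factors that favour IL-12 production. The cells may therefore meet the bacteria in a desensitised or primed state, leaving the reference weakly inhibitory, inactive or even stimulatory.

Giving extracts and reference the same ten hours does not remove this problem, since the extracts need not share interferon's kinetics. For illustration, if IFN-β lowered secretion by only 10%, an extract lowering it by 6% would score 60 and advance. If IFN-β increased secretion, the scale would invert and reward enhancers. Uninfected wells would not correct this, and three marrow preparations could reproduce the same distortion.

Run the screen with two changes. First, keep the extract pretreatment but add IFN-β at infection, confirming in a small pilot that this dose gives clear suppression. Second, score extracts as percentage inhibition relative to infected vehicle wells after subtracting uninfected background, applying the cutoff of 50 to that value and using IFN-β only to check plate performance. The exact effect of ten hours of pretreatment is uncertain, but it is quite likely too unreliable to anchor hit selection.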